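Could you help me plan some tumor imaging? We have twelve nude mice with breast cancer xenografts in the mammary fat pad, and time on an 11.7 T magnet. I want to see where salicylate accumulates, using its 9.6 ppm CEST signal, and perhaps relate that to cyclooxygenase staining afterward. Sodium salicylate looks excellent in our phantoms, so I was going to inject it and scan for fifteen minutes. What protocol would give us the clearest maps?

Pilot aspirin DL-lysine alongside equimolar sodium salicylate before committing the cohort, and scan for at least an hour. Fresh aspirin would look blank in your phantoms, but blood and liver enzymes deacetylate it in minutes. What reaches the tissue can then count for more than what was visible in the syringe. In mouse kidneys, you could expect about three times the contrast from the precursor. That estimate is tentative and is not established for tumors, which is why you need both arms.

1. Make each agent at 300 mM in sterile water just before use. For aspirin DL-lysine, that is about 98 mg/mL. Check tolerability first, because 100 µL carries roughly 240 mg/kg of aspirin. Dropping to 200 mM will cost you about half the tumor contrast.
2. Cover the tumor, some muscle and, if possible, a kidney. Acquire a B0 map, unsaturated M0 images and baselines at ±9.6 ppm. Saturate at 6 µT for 3 seconds, repeating every 10 seconds.
3. Give 100 µL intravenously and switch between the offsets for 60–70 minutes. Kidneys should peak at 30–40 minutes, and with aspirin you can plan on tumor contrast of around 6% at an hour. Fifteen minutes would stop well short of both.
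4. Convert the saturated signal to ST = 1 − Mz(+9.6 ppm)/M0 and remove the average baseline ST.
5. Reduce motion noise with a moving average of about 20 images, narrowing it if your pilot curves show a distorted rise. Muscle should stay close to baseline.
6. Take the stronger agent forward. If you need to explain the difference, add T1 correction and a lysine-only control. Tissue mass spectrometry can check for 2,5-dihydroxybenzoate, which overlaps slightly from 8.5 ppm.

Please do not read the maps as cyclooxygenase activity. Most conversion probably happens outside the tumor, so high and low expressers can look alike.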